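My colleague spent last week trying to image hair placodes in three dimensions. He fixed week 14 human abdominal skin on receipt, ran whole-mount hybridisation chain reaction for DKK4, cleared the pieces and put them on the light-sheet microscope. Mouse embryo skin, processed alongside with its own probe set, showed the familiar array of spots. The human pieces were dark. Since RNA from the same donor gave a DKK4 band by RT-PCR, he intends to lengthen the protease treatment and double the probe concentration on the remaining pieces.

The dark pieces are human fetal skin that was never cultured, and a working assay is expected to show essentially no DKK4 there. Human placodes express other WNT targets but lack the abundant DKK4 seen in mice. Endpoint PCR can make a band from trace RNA, and the mouse spots say nothing about the human probe set. Harsher digestion would probably just consume scarce tissue.

I would redirect his effort towards making the blank interpretable.

First, he should look up raw counts and positive cell fractions in human placode sequencing data. To choose alternative markers, he can multiply average log2 fold change by the ratio of the positive fraction in placodes to that in interfollicular epidermis, and shortlist scores above 1.5.

Second, he should keep using directly fixed skin for the native pattern, but add FGF20 or EDAR in another channel. Trunk placodes only emerge at weeks 13 to 14, so he needs to show that they are present. Clear foci would also confirm RNA preservation and probe penetration, and give him his three-dimensional map.

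Third, and most importantly, he needs human tissue that contains plenty of target. He should place fresh skin on filters in DMEM with 5% fetal bovine serum, 250 ng/mL WNT3A and 500 ng/mL RSPO2, and incubate it at 37°C for about 20 hours beside a vehicle control.

Fourth, he should image all four materials together, each with probes for its species. Mouse skin should be bright, native human skin dark, vehicle explants faint and treated explants distinctly brighter than vehicle.

That pattern would justify writing "DKK4 was below detection in native placodes". Dark treated explants would instead send him back to the probes and ligands. The expectation rests on sparse evidence from the first two trimesters, which these controls let him check. Even a validated blank would not show that DKK4 has no role.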